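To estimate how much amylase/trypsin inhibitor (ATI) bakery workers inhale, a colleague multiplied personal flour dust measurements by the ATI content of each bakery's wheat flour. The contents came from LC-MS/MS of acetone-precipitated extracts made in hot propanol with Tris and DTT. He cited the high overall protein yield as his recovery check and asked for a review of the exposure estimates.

The exposures are probably understated. Protein yield mostly reflects gluten and can look complete while 0.19, 0.53 and WASI are under-recovered. CM-type inhibitors are unlikely to make up the difference.

Gentler extraction should give more ATI. He should treat 50 mg of each flour with two 0.5 mL portions of 50 mM ammonium bicarbonate (pH 7.8, room temperature, 30 minutes each), then dry, digest and assay the combined supernatants. Since reports conflict, he should check each inhibitor against replicate propanol preparations before recalculating exposure. No general correction factor can replace those measurements.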